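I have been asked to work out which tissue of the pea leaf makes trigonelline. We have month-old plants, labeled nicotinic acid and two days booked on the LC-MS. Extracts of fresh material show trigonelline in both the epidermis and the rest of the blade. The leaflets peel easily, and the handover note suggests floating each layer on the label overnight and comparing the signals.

I must get the label into whole leaves through their cut petioles and leave the peeling until harvest. A floating peel might lose its product and look idle, as lupin epidermis does within hours. I don't know whether pea behaves that way, but measuring unlabeled trigonelline in spare peels before and after floating will tell me.

Intact leaves allow transport, so I need early samples. I'll try 0, 6, 10, 18 and 24 hours, with three leaves each and controls on unlabeled precursor. That schedule suits lupin and may need adjusting. Each peel and remainder will go straight into liquid nitrogen separately.

I'll normalize signals to mass and an internal standard, then plot labeled trigonelline and 100 × labeled / (labeled + unlabeled). Whichever fraction leads on both is my candidate, bearing in mind that the remainder includes upper epidermis. If it also holds more labeled nicotinic acid, supply could explain its lead. Even a clean lead could reflect fast import, so I'll request mass spectrometry imaging of early cross sections.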